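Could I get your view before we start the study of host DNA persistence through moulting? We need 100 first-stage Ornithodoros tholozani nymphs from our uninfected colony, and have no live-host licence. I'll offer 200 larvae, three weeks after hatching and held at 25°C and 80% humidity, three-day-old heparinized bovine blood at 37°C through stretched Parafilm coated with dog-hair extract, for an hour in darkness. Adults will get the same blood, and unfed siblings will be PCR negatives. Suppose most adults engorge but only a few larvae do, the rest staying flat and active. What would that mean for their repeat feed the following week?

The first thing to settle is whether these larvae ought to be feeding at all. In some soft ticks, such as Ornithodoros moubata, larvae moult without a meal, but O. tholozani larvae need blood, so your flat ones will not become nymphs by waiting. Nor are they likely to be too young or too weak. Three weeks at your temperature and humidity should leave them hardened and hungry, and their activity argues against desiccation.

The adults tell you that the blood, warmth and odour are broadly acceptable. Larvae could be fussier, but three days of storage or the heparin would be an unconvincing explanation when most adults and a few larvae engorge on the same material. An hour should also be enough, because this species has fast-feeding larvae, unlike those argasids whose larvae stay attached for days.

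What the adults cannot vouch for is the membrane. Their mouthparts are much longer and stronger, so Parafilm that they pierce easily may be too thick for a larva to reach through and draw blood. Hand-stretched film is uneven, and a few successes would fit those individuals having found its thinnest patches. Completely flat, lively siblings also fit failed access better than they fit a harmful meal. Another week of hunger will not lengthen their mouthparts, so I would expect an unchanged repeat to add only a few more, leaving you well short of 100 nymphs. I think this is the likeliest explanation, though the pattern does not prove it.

What the repeat has to change is how they reach the blood, and I cannot assume that a film strong enough to hold the meal will ever be easy for them to feed through. Deduction takes me only that far. The rest comes from what has been observed experimentally in this species: the larvae do not take readily to membranes, but placed directly in a little blood overnight they usually survive, and many fill. The evidence is limited, and the settings are workable without being known to be the best.

So feed the flat ones by immersion next week, while they are still within the usable range of 14 to 32 days after hatching. Use five larvae and 100 µL of heparinized bovine blood in each 1.5 mL tube, overnight in a 35°C water bath. Afterwards, remove the blood, wash them three times with PBS, dry them, and house the engorged ones individually to moult. Run a few tubes a day or two early to check survival and engorgement. Not every fed larva will moult, so keep another hatch available in case you fall short of 100 nymphs.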